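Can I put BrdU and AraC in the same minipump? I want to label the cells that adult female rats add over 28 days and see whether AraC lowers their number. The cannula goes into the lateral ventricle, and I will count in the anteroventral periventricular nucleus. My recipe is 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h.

**Best answer:** Sharing one ventricular pump is the usual approach, and its weakness is short reach. Both drugs act chiefly near the ventricles, so a lateral target such as the medial amygdala calls for injected BrdU and separate proof that AraC works there. Your nucleus, however, borders the third ventricle, where co-infusion both labels and suppresses new cells. Go ahead with your recipe, which supplies about 12 µg of BrdU and 87 µg of AraC daily. Report the reduction as 1 − (mean AraC count ÷ mean vehicle count).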